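In online clock tasks where people time an action and its outcome, a model of occasional wrong-event reports fits about one person in five best. It can win the pooled fit even when causal-inference models of perceptual binding fit most individuals better. Confusing the events is the likely reason, although ordinary lapses could also favor this model.

Baseline-corrected means cannot separate such errors from binding. False reports move each mean inward by roughly the error rate times the delay, so 4% at 250 ms mimics about 10 ms of binding per event. Your best bet is to analyze each person's untrimmed trials.

Before calling a shift perceptual, plot each person's reports at longer delays, comparing counts near the other event with counts equally far away on the opposite side. A cluster tracking the other event suggests false reports, outliers on both sides call for a lapse term, and a shifted main peak means rare false reports cannot explain the whole effect.

This procedure is workable, though not shown to outperform alternatives.

1. Express reports relative to the action. Use each person's baseline biases and variances to define the null model: A ~ Normal(bA, vA) and O ~ Normal(delay + bO, vO), with densities fA and fO.

2. Fit the false-report rate p, giving action reports density (1 − p)fA + p·fO. Reverse the roles for outcome reports.

3. Fit probability-matching causal inference with a free prior c, simulating 100,000 pairs. Compute D = O − A, V = vA + vO + s², and q = cL/[cL + (1 − c)/T], where L is the Normal(0, V) density at D. Assume s = 10 ms and T = 250 ms. Predict A + D·vA/V and O − D·vO/V with probability q, and otherwise the raw signals. Other variants fit many people better, so omitting those may enlarge the false-report group.

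4. Compare each person's maximum-likelihood fits by AIC. Simulate parameter and model recovery with your delays and trial counts, including error rates of 2–4%.

5. Plan beforehand to report results with and without people best fitted by false reports. They may also have real binding, and removing them weakens that model partly by construction.

This pattern holds for adults in an online Libet keypress-and-tone task with interleaved 0, 250 and 500 ms delays, even with separate judgment blocks. Check before relying on it in supervised sessions, with fixed delays or other outcomes, or in interval estimation. Means still establish that reports shifted, and rare false reports are unlikely to explain sizable shifts at zero delay.

By default, keep reports near the other event, fit people individually, and show results with and without the false-report group.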